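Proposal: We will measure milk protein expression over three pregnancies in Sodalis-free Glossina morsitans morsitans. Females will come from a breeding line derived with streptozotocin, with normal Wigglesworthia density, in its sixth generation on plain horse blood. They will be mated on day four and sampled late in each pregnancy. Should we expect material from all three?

Review: A normal symbiont count is weak reassurance wherever a drug might harm the host itself. Females fed streptozotocin at 2.5–20 µg/ml retain Wigglesworthia but undergo ovarian atrophy, probably a direct toxic effect, and deposit nothing after their first cycle. Such flies would supply only one of the three time points.

That effect requires the breeding female to be exposed. These females will never encounter the compound, and their line has reproduced without it for several generations. Later pregnancies can therefore be expected. I support the sampling as written, with a group assigned to each pregnancy and the line's usual allowance for mortality.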